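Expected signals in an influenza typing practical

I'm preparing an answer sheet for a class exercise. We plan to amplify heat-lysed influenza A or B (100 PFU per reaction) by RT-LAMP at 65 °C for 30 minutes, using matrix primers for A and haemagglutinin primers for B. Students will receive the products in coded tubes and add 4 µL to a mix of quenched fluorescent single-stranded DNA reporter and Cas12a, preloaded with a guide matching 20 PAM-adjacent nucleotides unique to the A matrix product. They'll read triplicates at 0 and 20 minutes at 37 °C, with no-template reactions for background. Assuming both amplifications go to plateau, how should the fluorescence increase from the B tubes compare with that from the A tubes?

Cas12a cuts the reporter efficiently only after its guide has paired with a matching target. The A product supplies that sequence beside a PAM, in many copies, so it will activate the enzyme and separate fluorophore from quencher. The B tubes contain a similarly large amount of DNA, but it is amplified haemagglutinin sequence that lacks the target.

One possible concern is that so much LAMP product could activate Cas12a nonspecifically, particularly through its single-stranded loops, which need no PAM. Single-stranded activation still requires extensive complementarity to the guide, however. With a 20-nucleotide sequence unique to A, short chance matches in the B product or its primers should contribute negligibly over 20 minutes.

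Conversely, leftover primers and loops could compete with the reporter for activated enzyme in the A tubes. Typical LAMP primers total a few micromolar before amplification, and they are partly consumed and then diluted on transfer. Competition may slow the rise somewhat, but each activated enzyme cuts many substrates and the target is abundant, so it is unlikely to erase the contrast.

Nucleases from the crude lysate could also cut the reporter regardless of sequence. Yet the material accompanying 100 PFU has been heat-lysed, held at 65 °C for half an hour and diluted again, making enough surviving activity to rival activated Cas12a implausible.

The answer sheet should state that the A tubes show a large fluorescence increase between 0 and 20 minutes, while the B tubes show little or none, comparable to the no-template reactions. Reaching plateau in both amplifications does not make the signals alike, because detection depends on sequence. Students should take the zero reading promptly, as the A signal can rise quickly, and should understand that a flat tube means A was not detected. It can be assigned to B here because the coded samples are known to be one or the other.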